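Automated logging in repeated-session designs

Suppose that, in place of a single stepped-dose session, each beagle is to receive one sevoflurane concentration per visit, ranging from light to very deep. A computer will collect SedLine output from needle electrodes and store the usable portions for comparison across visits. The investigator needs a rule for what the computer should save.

The usual first choice is to save only low-artifact data. That can erase much of the deepest visit, because SedLine can flag heavily suppressed canine EEG even when the muscles are quiet. Suppression can also pass unflagged, so low artifact is no proof of lighter anesthesia.

Have the computer store everything. Afterward, examine the raw waveform alongside the suppression ratio and muscle activity. Discard confirmed electrode failures, and movement with active muscles and an unsuppressed waveform. Retain truly suppressed periods whatever their artifact score.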